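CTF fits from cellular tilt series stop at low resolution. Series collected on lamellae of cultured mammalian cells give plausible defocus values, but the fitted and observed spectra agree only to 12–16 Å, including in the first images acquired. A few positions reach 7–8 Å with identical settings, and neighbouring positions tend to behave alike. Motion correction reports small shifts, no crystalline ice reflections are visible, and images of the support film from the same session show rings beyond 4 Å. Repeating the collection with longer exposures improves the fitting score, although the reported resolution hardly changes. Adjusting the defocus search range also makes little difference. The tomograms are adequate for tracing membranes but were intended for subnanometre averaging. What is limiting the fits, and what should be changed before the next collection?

The lamellae are most likely too thick. Inelastic and multiple scattering remove signal, while the spread of defocus through the specimen damps the outer rings. Longer exposures make the surviving rings clearer, which raises the score but does little to extend the fit. Good support film spectra clear the optics, and poor first images with small shifts argue against radiation damage or motion.

To confirm this, measure thickness in side views of about ten good and poor tomograms and plot it against the fit resolution of the views nearest zero tilt relative to the lamella. A featureless surface layer indicates added ice or redeposited material. If thin, clean areas also fit poorly, refit with a tilt-aware program such as CTFFIND5 or Warp, since the lamella is inclined at zero stage tilt.

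For the next collection:

- Polish to about 120–180 nm at 10–30 pA, using roughly 0.5° of overtilt to even out the wedge.
- Rough mill every site first, polish them together at the end and unload promptly to limit ice growth.
- Screen positions by filtered versus unfiltered intensity, and skip those above about 200 nm.
- Start the dose-symmetric series with the lamella perpendicular to the beam, use a centred 10–20 eV slit and return to the shorter exposures, totalling about 120 e⁻/Å².

Meanwhile, start averaging from the 7–8 Å positions. Fit resolution is not a hard limit on the average, so add intermediate series if they improve the map, and keep the thickest for segmentation.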